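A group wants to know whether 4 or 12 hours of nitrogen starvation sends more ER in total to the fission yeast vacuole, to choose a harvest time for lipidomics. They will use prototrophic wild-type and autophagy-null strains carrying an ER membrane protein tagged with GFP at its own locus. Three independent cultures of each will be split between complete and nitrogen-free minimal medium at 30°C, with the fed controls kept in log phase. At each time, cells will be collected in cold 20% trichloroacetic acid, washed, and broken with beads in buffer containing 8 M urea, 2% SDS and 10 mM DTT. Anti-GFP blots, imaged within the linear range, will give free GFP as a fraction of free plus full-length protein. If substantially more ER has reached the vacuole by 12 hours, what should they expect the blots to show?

When ER reaches the vacuole, the tagged membrane protein is digested while the compact GFP domain largely resists digestion. Free GFP therefore accumulates as a record of past delivery, which suits a question about the total delivered. The fraction could keep rising even if delivery were fastest in the first four hours.

Cleavage during extraction would imitate that signal, particularly because starved cells are rich in vacuolar proteases. However, cold trichloroacetic acid inactivates those enzymes before the cells are broken, and urea and SDS keep them denatured while solubilising the full-length membrane protein. Cleavage in living cells by a route other than autophagy would appear in the null strain. The fed controls remain in log phase, so they should not begin starving themselves, and prototrophic strains need no supplements that might supply nitrogen.

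Could the fraction move independently of delivery? Fission yeast divides about twice after nitrogen withdrawal, but division only shares both forms among daughter cells and leaves their ratio in the culture unchanged. New synthesis of the tagged protein would lower the fraction, although cancelling a substantial rise would take strong, late production in cells that have nearly stopped growing. Heavy loss of the full-length protein by another route would raise it, but should also weaken that band in the starved null. Finally, GFP is not perfectly stable in the vacuole, so some early signal may be gone by 12 hours. With delivery continuing, slow turnover should narrow the difference without reversing it. These effects limit how exactly one marker measures the amount of membrane, but the group needs only to rank two times, and has three cultures and linear imaging with which to do so.

If substantially more ER has arrived by 12 hours, the wild type should very probably show a clearly higher free GFP fraction at 12 hours than at 4, with little or no free GFP in fed cells or the autophagy-null strain. The experiment can go ahead as designed.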